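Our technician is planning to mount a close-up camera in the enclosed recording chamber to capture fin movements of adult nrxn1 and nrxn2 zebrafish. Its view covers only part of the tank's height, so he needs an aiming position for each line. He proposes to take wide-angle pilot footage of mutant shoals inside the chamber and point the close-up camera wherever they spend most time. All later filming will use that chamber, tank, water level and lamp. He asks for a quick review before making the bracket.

The plan is sound. Chamber-only footage causes trouble when someone uses it to decide whether a line swims at normal depths. Enclosure reduces or hides bottom-dwelling in nrxn2 shoals and brings out surface-dwelling in nrxn1 shoals, without evidently shifting wild types, so that question needs mutants and controls both exposed and enclosed.

Here, however, he only needs to know where the fish will be inside this chamber. Whatever the enclosure does to their depth during the pilot is part of the conditions for the later filming too. Open-room footage could even direct the camera at water that the fish seldom use once enclosed. He can proceed as follows.

1. Set up the tank, water level, panels and lamp exactly as they will be for the close-ups, and shut the chamber.
2. Place the wide-angle camera at the side, with the floor, the waterline and a height scale in view. Fish at either extreme will then be counted.
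3. Use the shoal size and timing intended for the real sessions. Ten fish, five minutes of acclimatisation and ten minutes of filming would be reasonable.
4. Record a few separate shoals from each line, so that one unusual group does not determine the aim.
5. Read fish heights from evenly spaced frames. Keep the lines separate, because a pooled average might fall where neither spends much time.
6. For each line, find the band, as tall as the close-up view, that contains the most fish positions. Mark its centre on an adjustable bracket.
7. Fit the close-up camera and take a short clip at each mark, checking focus and how often fish cross the frame.

The pilot is approved as proposed, and he should set the camera heights from the chamber footage alone.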